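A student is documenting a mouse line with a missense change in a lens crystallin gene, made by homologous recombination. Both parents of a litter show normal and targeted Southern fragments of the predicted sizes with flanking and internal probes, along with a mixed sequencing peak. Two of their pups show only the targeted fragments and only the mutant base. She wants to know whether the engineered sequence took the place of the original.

**1. What would most people do first?**

They would match the fragments to the map, check the base and conclude that replacement occurred.

**2. When does that reading mislead?**

It misleads in heterozygotes when a tandem duplication, larger than the probed fragments, retains a normal copy. The untargeted chromosome masks that copy, so dosage measurement or further breeding is needed.

**3. Does she need more tests?**

She does not. A retained copy would contribute normal sequence even in homozygotes, and two pups have none. She can report replacement and genotype as usual.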